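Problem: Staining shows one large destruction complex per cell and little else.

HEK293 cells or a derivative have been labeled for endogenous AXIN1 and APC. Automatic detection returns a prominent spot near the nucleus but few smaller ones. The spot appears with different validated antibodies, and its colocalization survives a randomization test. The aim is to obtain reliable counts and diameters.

Likely cause: The cells' own adenoviral E1B-55k traps AXIN1, APC, DVL2 and tankyrase at native expression levels, typically in one 1–4 µm perinuclear aggregate. Specificity tests pass because the staining is accurate.

Diagnosis: Co-stain E1B-55k and count positive bodies in your culture. Not every laboratory sees them, and being near the nucleus does not make a spot artificial.

Remedy:

1. Define the E1B-55k cutoff with cells that lack it.
2. Segment in three dimensions, fill the shell's interior, and allow a margin for resolution and registration error. Review the result, since this rule is unbenchmarked.
3. Tally overlapping objects separately, then reset detection for dim spots without them.
4. Look for dispersal with two independent E1B-55k siRNAs against a control. Verify depletion by immunoblot around 72 hours, and mask surviving rods.
5. Record aggregates, candidate foci and diffuse signal in 100 or more cells per condition.

Verification: Reproduce the conclusion in an unrelated line with working WNT signaling and no E1B-55k, since masked protein is still trapped.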